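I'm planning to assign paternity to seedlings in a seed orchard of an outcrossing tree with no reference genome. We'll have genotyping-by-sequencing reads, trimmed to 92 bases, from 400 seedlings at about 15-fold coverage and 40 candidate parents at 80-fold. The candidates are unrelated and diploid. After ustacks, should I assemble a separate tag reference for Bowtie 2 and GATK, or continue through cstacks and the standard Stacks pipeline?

The usual fear in paternity work is confusing related fathers, but your candidates are unrelated.

What matters more is that loci will be discovered separately in each tree and then matched up, with some trees sequenced very deeply. Whenever separate lists are merged, a failure to match looks just like a true absence. More data needn't help, and may hurt if accumulated errors make a single locus resemble a repeat, although that explanation is unproven.

Your merger would be cstacks, which can silently lose most shared tags, especially deeply sequenced ones. Your deepest samples are the parents, and every assignment depends on them. You could end up with many unassigned seedlings and blame pollen from outside the orchard.

So build the separate reference, using ustacks for the merge as well. Extract every consensus sequence from each tree, name it uniquely with its sample identifier, and pool them all in one FASTQ file with constant, high quality scores. Run ustacks with `-m 1`, since each record is now a whole locus, and start with `-M 2 -N 4`. Keep clusters represented in at least half the trees. The evidence comes from a few plant datasets and older software, so run cstacks with comparable settings too, and confirm that you recover nearly all its shared tags.

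Next, compare the retained tags all-against-all with blastn, and keep one from each group with at least 98% identity. Otherwise, two alleles can attract reads separately, and a heterozygous parent looks homozygous at two loci. Only then align with Bowtie 2 and call SNPs with GATK, requiring about eight reads per genotype.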